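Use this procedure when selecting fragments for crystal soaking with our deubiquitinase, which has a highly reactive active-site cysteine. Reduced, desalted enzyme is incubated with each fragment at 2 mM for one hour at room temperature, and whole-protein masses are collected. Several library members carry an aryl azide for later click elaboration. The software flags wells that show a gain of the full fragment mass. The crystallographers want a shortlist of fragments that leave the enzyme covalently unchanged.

1. Rescore every aryl azide well for a gain of the fragment's average mass minus 28.01 Da. A reactive thiol can attack the azide without copper or alkyne, forming a sulfenamide as nitrogen leaves. A search for the full mass would wrongly pass these wells.
2. Widen deconvolution below the parent and score sulfur loss at −32.06 Da, since this can accompany the adduct. Keep it separate from dehydroalanine at −34.08 Da.
3. Repeat flagged wells alongside vehicle-only and thiol-blocked enzyme. Both peaks should vanish in these controls if the fragment is reacting with a free thiol.
4. Reacquire with softer source settings. If sulfur loss falls as the adduct rises, fragmentation is likely, and both peaks should count toward modification.
5. Run a time course at the soaking concentration. Protein evidence is limited to one unusually reactive cysteine and one azide, so each fragment's extent of reaction must be measured.
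6. Shortlist fragments that show neither product over the soaking time. For the rest, try an azide-free analogue, which removes the reactive group.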